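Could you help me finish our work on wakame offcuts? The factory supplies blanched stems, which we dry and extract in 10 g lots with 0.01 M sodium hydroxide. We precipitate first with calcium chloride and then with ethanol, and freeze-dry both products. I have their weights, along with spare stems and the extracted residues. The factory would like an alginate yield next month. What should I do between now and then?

Spend the month establishing what those products contain. With alkali this weak, the calcium product may be largely non-alginate and carry more fucose than mannuronic acid. Quoting its weight could promise several times the real yield, perhaps over ten times. The supporting evidence is slim and may not transfer to wakame, so I suggest this plan.

1. Wash and redry both products, then record dry masses for them, the stems and the residues.
2. Hydrolyse portions of all four beside an alginate standard. Use 72% sulfuric acid (30 °C, one hour), then 4% (121 °C, one hour).
3. Quantify mannuronic acid, guluronic acid, fucose and glucose by anion-exchange chromatography. Ash separate portions.
4. Correct both uronic acid fractions for the standard's recovery and multiply their sum by 0.907. Multiply by product mass, divide by 10 g, and express this as a percentage of dry, blanched stems.
5. Report and name each product by composition, since calcium may leave considerable alginate for ethanol to collect.
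6. Confirm that neither product, nor their total, holds more grams of any sugar than the stems lost.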